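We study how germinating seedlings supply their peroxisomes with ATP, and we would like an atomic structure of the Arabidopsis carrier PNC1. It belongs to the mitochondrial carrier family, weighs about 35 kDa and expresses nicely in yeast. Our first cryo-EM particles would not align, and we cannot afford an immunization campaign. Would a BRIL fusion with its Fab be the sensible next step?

Graft in the nanobody-binding loop of uncoupling protein 1 first. The shared fold matters more than the organism or organelle, and this attachment can be stiffer than BRIL, whose junctions may bend and blur your protein. Check that your loop between helices 4 and 5 is similarly sized, unconserved and safe to mutate. Replace it in register, without linkers, and copy the surrounding support residues. Enlarge the nanobody by adapting its framework for NabFab, then adding that Fab and the anti-Fab nanobody. Success in plant carriers is unproven, so check ATP transport and pilot helix detail.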